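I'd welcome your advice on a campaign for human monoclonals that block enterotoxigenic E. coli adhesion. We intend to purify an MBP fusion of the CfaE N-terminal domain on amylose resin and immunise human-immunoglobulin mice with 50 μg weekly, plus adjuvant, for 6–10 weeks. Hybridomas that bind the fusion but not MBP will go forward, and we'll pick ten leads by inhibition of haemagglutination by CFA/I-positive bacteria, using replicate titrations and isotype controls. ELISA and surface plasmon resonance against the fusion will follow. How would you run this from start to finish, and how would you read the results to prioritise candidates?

Your binding assays report recognition of the fusion, which could include linker or misfolded epitopes. The MBP counterscreen removes carrier binders, and haemagglutination inhibition then tests native CfaE on bacteria, so irrelevant binders should simply fail. Misfolding would mainly cost you yield.

Haemagglutination itself reports bacteria bridging red cells. Serum glycoproteins in supernatants could inhibit this without any useful antibody, but purified IgG and matched isotype controls make that unlikely. Antibodies could also clump bacteria without blocking the receptor site. That would need to occur at your endpoint concentrations, and it affects the mechanistic claim more than the finding of inhibition. Microscopy and Fab fragments of the finalists will distinguish the two.

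I would run the campaign as planned. Check that the fusion is soluble and largely monomeric, immunise, and choose mice by CfaE-specific titre and serum inhibition relative to pre-immune bleeds. Boost, fuse, counterscreen, subclone and sequence to remove duplicates. Titrate purified antibodies against a fixed bacterial dose, about four haemagglutinating units, using human group A red cells with mannose to suppress type 1 fimbriae. Include bacteria-free and CFA/I-negative wells. An inactive antibody should leave agglutination matching the isotype control.

Choose your ten by lowest reproducible inhibitory concentration, treating single twofold steps as ties. Use ELISA to confirm specificity and SPR, with captured antibody and soluble fusion, to break ties and group epitopes. Favour a potent inhibitor over a tighter binder that inhibits poorly, keep several epitopes represented, and confirm the leads in a Caco-2 adhesion assay.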